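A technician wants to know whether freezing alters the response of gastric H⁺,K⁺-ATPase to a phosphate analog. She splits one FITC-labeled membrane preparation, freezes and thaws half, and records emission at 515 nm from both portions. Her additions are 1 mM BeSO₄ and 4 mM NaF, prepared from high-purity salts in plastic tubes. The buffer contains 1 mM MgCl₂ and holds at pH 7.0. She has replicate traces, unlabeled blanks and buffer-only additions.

**1. When does a fluoride complex make this kind of trace misleading, and does that apply here?**

The recognized trouble arises with aluminum fluoride, which can quench FITC nonspecifically while unlabeled and fluoride-free controls look normal. Her mixtures contain no aluminum. She can read the beryllium fluoride response as a conformational signal in the ordinary way.

**2. How should she compare the portions?**

She should subtract the unlabeled background, use the buffer additions to correct for dilution and drift, and calculate 100 × (plateau − baseline)/baseline for every trace. She can then compare the fresh and thawed means against the scatter among replicates. Responsive enzyme should brighten by roughly 7% within seconds.

**3. What may she conclude?**

Similar rises would indicate that this response survives freezing, within the precision of her measurements. A reproducibly smaller rise after thawing would suggest that fewer labeled pumps make the transition, or that the transition has changed. Repeating the comparison with independent preparations would show whether the finding holds beyond this batch.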